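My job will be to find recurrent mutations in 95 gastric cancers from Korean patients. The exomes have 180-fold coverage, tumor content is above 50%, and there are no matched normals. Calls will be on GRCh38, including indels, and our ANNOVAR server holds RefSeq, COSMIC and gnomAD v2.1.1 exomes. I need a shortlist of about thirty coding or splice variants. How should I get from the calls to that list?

Sensitivity would be most people's first concern, but this depth and purity are ample for clonal mutations.

The harder part is that other people's DNA must stand in for each patient's own. Any such substitute can reject only what it has on record. If it misses something widespread, that thing will appear in sample after sample, looking like a discovery.

Recurrence is exactly what I'm selecting for. The table on our server lacks some alleles carried by most Koreans, probably owing to liftover and differences in indel calling, coverage or quality control. If I simply used it with a 5% cutoff, a harmless insertion could become my best cancer candidate. I can't take absent to mean rare, or treat releases as interchangeable when v4.0 exomes can remove about a quarter more variants.

I'll therefore normalize the calls, fetch current ancestry-matched frequencies, and preserve missing values as missing. A variant goes if it exceeds 5% in any one of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. Current exomes should do most of the work, with the others adding several percent. I'll check highly recurrent survivors and the shortlist against a further Korean resource, and look through the removals for real mutations lost to doubtful database entries. Where over half of a candidate's carriers have allele fractions of 40–60%, I'll mark it as possibly germline. All thirty will remain candidates until someone can test matched normal tissue.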